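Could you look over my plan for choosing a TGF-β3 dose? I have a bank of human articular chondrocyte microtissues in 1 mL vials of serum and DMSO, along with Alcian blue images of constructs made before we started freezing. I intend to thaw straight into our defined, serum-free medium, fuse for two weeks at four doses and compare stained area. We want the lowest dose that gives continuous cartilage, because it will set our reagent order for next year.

Change the thaw before you test any doses. Going straight into defined medium can kill the outermost cells, probably through the sudden loss of protein osmotic pressure. Those cells end up along every junction, leaving persistent glycosaminoglycan-poor seams even when overall viability looks good. You could then order extra growth factor to treat a handling injury.

Thaw at 37 °C and use warm solutions. First clear the DMSO with protein still high, washing each vial's contents in 10 mL of DMSO-free medium with 90% serum. Give five minutes in 50% serum and five in 10%, then wash and resuspend in your defined medium. Use young microtissues and fuse at 2% oxygen, as 20% also makes junctions pale.

Support for this is preliminary, so check it at one dose. Set this wash beside your planned thaw and never-frozen material, matching donor, age and oxygen. Look for dead rims by confocal live/dead imaging with an ethanol-killed control, then assess junctions and Alcian blue area at fourteen days. Start the dose series once the surfaces survive.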